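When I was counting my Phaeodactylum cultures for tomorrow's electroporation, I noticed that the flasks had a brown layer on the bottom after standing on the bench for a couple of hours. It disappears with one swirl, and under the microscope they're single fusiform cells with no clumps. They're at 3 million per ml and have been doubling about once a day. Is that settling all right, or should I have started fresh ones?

That settling is normal, and you do not need fresh cultures. Fusiform Phaeodactylum cells do not swim and are slightly denser than the medium, so they sink when a flask stands still. A brown layer that disperses with one swirl, single cells and daily doubling all describe a healthy culture.

Put the flasks back under their usual light and shaking. At that rate they should reach about 5 to 6 million per ml tomorrow, which is a suitable density for electroporation. If your protocol calls for less, dilute today with fresh medium at growth temperature.

The one thing settling can upset is your count, so swirl thoroughly and sample straight away. If today's sample came from an unmixed flask, recount it. Count again just before harvesting and work out the volume from that figure. For example, 200 million cells would take about 33 ml at 6 million per ml. Allow some extra for losses during washing and for a no-DNA control.

You can chill your sorbitol or other wash solution and the cuvettes tonight. Tomorrow, remove the supernatant carefully at each wash, because the pellets can be loose and leftover seawater salt is the usual cause of arcing. Give the concentrated cells a gentle mix before filling each cuvette so that they all get the same number.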